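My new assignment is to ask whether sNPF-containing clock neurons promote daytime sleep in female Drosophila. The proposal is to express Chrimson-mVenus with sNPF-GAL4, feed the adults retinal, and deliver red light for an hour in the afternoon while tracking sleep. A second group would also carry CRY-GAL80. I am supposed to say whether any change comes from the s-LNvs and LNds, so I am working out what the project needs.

Before anything else, I need to count labeled clock neurons in females from our stock. The maps suggest four s-LNvs and two LNds on each side, but one sNPF-GAL4 line averages about none in females, even with antibody-stained 40xUAS-mCD8::GFP. Its labeling is rare with Chrimson-mVenus too. Males offer no escape, since they average under half a cell of each type and may not truly differ.

I will cross our driver to the 40x reporter, entrain the daughters, and fix about five brains at zeitgeber time 20. I will stain for GFP, PDF and Timeless, mark the clock neurons with the green channel hidden, and then score each for GFP. Bright mushroom bodies will tell me that the cross and stain worked. If the expected cells show up, I will repeat the count with Chrimson-mVenus itself.

What would blank cells mean? The driver might be active below detection, or it might be off apart from sporadic cells. Neither explanation has been demonstrated, so I could not claim that red light activates those neurons, or that it spares them.

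The repressor needs its own check. Imaging sNPF-GAL4 with and without it tells me almost nothing if the clock cells start out dark. I will test CRY-GAL80 against a driver that reliably marks my targets. Losing that signal would show that it works in those cells, although its effect on sNPF-GAL4 would still be my inference.

Even if CRY-GAL80 abolished a sleep change, I could not name the responsible cells. The driver covers many other neurons, and the repressor could be acting in some of them. I would want the effect reproduced with a separately verified clock driver.

I will set up the staining cross this week. Full coverage will mean going ahead with that second driver alongside, and sparse coverage will mean redesigning around my counts. If I find next to nothing, I will validate another driver before running any sleep trials.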